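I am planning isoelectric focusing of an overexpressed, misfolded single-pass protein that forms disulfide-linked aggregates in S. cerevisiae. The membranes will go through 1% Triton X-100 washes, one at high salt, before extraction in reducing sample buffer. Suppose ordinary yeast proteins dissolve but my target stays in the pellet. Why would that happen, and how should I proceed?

The Triton washes enlarge these aggregates and leave them resistant to a buffer that would otherwise dissolve them almost entirely. Detergent-free washes do not enlarge them. How Triton does this is unsettled: exposed anchors might stick together, or losing lipids and neighbouring proteins might let the aggregates pack, but neither idea has been tested.

Your next step is the same either way. Prepare fresh membranes, leave them unwashed, and dissolve them in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, never omitting the reductant.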